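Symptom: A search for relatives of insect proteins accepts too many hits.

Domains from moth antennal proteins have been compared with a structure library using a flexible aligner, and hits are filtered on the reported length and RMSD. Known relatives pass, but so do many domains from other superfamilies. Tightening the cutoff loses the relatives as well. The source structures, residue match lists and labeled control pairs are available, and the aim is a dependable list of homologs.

Likely cause: The reported RMSD was measured after each fragment had been positioned separately. Short helices and strands look alike in many unrelated proteins, so bending gives wrong hits low values too. Raising the bend penalty or allowing fewer bends does not cure this while bending remains.

Remedy: Let the aligner decide which residues correspond, then measure their fit with each domain held rigid.

1. Retrieve the N matches, preferably from before any final extension under a rigid distance cutoff, which alters both length and RMSD.
2. Throw away the per-fragment transformations and take the Cα coordinates from the untouched source structures. This is essential, because refitting an already bent model preserves the fault.
3. Subtract each matched set's centroid to obtain column vectors aᵢ and bᵢ.
4. Find one rotation for the whole set. Factor H = Σ bᵢaᵢᵀ as USVᵀ by singular value decomposition, then use R = V diag(1, 1, det(VUᵀ)) Uᵀ.
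5. Evaluate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) with outlier trimming disabled. The large deviations carry information.
6. Recalibrate the filter as s = RMSD − mN, accepting low scores. Tune m and the cutoff on training controls to exclude the most unrelated pairs at the sensitivity you need.
7. If significance is required, calculate z = (s − μ)/σ, where μ and σ are the mean and standard deviation for random unrelated pairs. Verify approximate normality, then report the lower tail.

Verification: For the same residues, RMSD should usually rise. The size of the benefit is uncertain, so measure the old and new true negative rates at matched sensitivity on superfamilies excluded from tuning. Report difficult decoys apart from the easier random pairs.

If trouble persists: Unrelated domains with the same fold may still pass. If a known relative now fails, look for a large hinge motion and consider scoring its domains separately.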